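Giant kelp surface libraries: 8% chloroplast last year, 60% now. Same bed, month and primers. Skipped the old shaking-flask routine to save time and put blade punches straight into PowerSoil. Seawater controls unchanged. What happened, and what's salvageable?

The punches are almost certainly responsible. Shaking dislodged surface bacteria and left most kelp cells intact, whereas bead-beating tissue releases abundant plastid DNA, which your 16S primers amplify. Unchanged seawater controls argue against a reagent or sequencing problem.

Much of the data should be usable. Remove chloroplast and mitochondrial reads, then check the remaining depth and rarefaction curves. A library of 50,000 reads still leaves up to 20,000, usually plenty for community composition. Resequence any that fall short, allowing about 2.3 times last year's depth for the same bacterial yield.

The comparison between years is harder to rescue. Punches include tightly attached and internal bacteria that washing misses, and they sample a smaller, patchier area. Method is therefore confounded with year, and filtering or batch correction can't separate them. Comparisons within this year remain sound.

To confirm the cause and measure the bias, take six to ten fresh blades and process each both ways, sequencing everything together. That shows which taxa are sensitive to the method and which differences between years you can cautiously interpret. Spare frozen blades can also give washes low in chloroplast, provided you clear the debris at 300 × g for 15 minutes, then pellet bacteria from the supernatant at 10,000 × g for 10 minutes at 4 °C.

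If you need more bacterial reads from the existing extracts, reamplify with a plastid-blocking PNA clamp. Check it against your dominant chloroplast sequence first, because the standard clamp was designed for land plants and may mismatch kelp or block some bacteria. Chloroplast-avoiding primers such as 799F are another fallback, but they lose cyanobacteria and change the region, so you'd need to rerun last year's DNA too. If amplification is weak, dilute tenfold or clean up, since inhibitors such as alginate can matter more than DNA yield in kelp.

Next season, return to the flask routine with the same blade area, volume, shaking time and extraction kit. To save effort, shake the flasks in batches and freeze the filters or pellets for later extraction. Swabbing is quicker, but damages kelp surface cells and can raise chloroplast reads. Adding a detergent and enzyme biofilm remover can improve wash yields, and a bead-free kit may carry over less chloroplast than PowerSoil. The benefit varies by seaweed, and any of these changes would need its own paired comparison before joining the time series.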